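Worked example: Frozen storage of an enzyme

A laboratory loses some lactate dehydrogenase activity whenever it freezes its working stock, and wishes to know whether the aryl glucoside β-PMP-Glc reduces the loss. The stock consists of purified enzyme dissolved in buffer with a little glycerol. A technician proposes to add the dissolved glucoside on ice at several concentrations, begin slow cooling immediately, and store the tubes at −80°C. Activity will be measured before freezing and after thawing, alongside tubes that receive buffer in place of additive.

The proposed handling is appropriate. Chilled mixing followed by immediate freezing becomes a hazard when this compound is used on slowly frozen red cells. Those cells benefit after 5–10 minutes at room temperature, but otherwise can survive less well than with glycerol alone. Although the mechanism is unsettled, the proposed explanations involve entry into the cell, interaction with its membrane, or osmotic stress across it.

A solution of purified enzyme has neither a membrane nor an interior compartment. Mixing puts protein and glucoside in the same phase, so the ordinary practice of keeping enzymes cold should stand.

The technician should therefore mix gently on ice, confirm that the solutions remain clear, and freeze replicate tubes together. All tubes should be thawed in the same way. For each formulation, percent recovery equals 100 × thawed activity / unfrozen activity. Using an unfrozen reference with the same glucoside concentration allows for any direct effect on the assay. Recovery can then be compared with that of the additive-free tubes and read at face value.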